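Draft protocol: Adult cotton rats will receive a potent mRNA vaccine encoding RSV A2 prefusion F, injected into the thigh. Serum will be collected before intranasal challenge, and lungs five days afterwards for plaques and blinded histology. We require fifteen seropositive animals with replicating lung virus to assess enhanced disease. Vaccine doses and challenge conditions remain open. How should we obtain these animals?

Comments: The subjects you require must have responded, yet not well enough to resist. Where even a slight response protects against a matched threat, that interval nearly vanishes, and added force is a poor way to reopen it. An A2 challenge might therefore give you reassuring histology from vaccinated lungs that never supported infection.

For mRNA this remains to be tested. With A2-based Ad26 prefusion F, tenfold more A2 gives almost no seropositive breakthrough and tends to increase background alveolitis, whereas a heterologous strain combined with 2×10⁵ to 6×10⁵ particles does give breakthrough. Those doses cannot be converted into micrograms, so proceed as follows.

1. Pilot two- to threefold vaccine dilutions, seeking about three quarters seroconversion by binding or neutralizing antibody.
2. Challenge with RSV B Wash 18537 at 10⁵ pfu, and check that some seropositive rats yield lung plaques.
3. Divide fifteen by the qualifying fraction, and add a margin.
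4. Run that dose alongside a protective dose and mock, prior-infection and formalin-inactivated vaccine controls, analysing the seropositive, infected rats separately.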